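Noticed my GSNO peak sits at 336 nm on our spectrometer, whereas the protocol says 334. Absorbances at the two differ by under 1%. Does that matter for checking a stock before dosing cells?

No, that doesn't matter. The GSNO band is broad, and its maximum is commonly quoted anywhere from 334 to 336 nm. A difference under 1% is smaller than the spread in published extinction coefficients, so read at 334 nm and use your protocol's value. If it doesn't give one, about 920 M⁻¹ cm⁻¹ is usual.

A few things affect the dose more:

- Dilute into a reliable range and blank against the same solvent. A 0.5 mM solution should read about 0.46 in a 1 cm cuvette.
- Calculate the dose from absorbance rather than weight, since the solid can contain water and decomposed material.
- Make the stock fresh, keep it on ice and away from light, and measure it shortly before use.
- Add it to medium at the last moment, because thiols and trace metals speed its breakdown.

If the concentration is close to what you expected, go ahead and dose.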